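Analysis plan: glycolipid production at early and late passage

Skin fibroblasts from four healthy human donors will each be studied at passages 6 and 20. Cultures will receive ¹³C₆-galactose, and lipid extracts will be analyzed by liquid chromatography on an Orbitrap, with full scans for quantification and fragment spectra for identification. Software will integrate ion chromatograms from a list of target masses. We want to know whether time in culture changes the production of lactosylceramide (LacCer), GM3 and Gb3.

Put both M+6 and M+12 on the target list for all three lipids, add M+18 for Gb3, and label in regular DMEM containing 25 mM glucose.

The target list deserves the most care. In human skin fibroblasts, the majority of labeled LacCer and GM3 contains two tracer-derived hexoses, even at this glucose concentration. A full scan records those ions, but the software will integrate only the masses it is given. A list ending at M+6 would leave out more than two thirds of the labeled molecules. Glucose will not be lowered to spare the tracer from dilution, since this may reduce labeling substantially, although the extent is unsettled.

1. Cells will be plated at 100,000 per well in 12-well plates. One day later, they will receive fresh medium with 2.5 mM tracer.

2. Wells from both passages will be harvested at 7, 14, 24 and 38 hours. Aliquots holding 30–50 µg of protein will be extracted with internal standards.

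3. Singly charged targets will be spaced by 6.02 per labeled hexose, entered as 6.0201 for accurate-mass extraction. The unlabeled ion will also be extracted, and labeled peaks must coelute with it.

4. Areas will be converted to molar amounts with a calibration for each lipid class. Labeled LacCer and labeled GM3 will each equal M+6 plus M+12. Labeled Gb3 will equal M+6 plus M+12 plus M+18.

5. Each labeled total will be reported per milligram of protein and as a fraction of that lipid's labeled and unlabeled pool.

6. The three labeled amounts will be added to assess flow through LacCer synthase, because GM3 and Gb3 are made at the expense of LacCer.

Since healthy donors differ in synthesis rate, the primary comparison will be this summed amount at late versus early passage, paired within donor and matched for harvest time.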